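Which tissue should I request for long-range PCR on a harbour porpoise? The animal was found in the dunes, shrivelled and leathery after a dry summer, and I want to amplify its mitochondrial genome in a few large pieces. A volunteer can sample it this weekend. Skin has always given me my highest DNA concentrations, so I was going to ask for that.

Ask for deep back muscle too, frozen at −20 °C in a plain bag without preservative. Long amplicons need unbroken templates, and a high concentration cannot tell you whether you have them. Once a carcass mummifies, its exposed skin may carry shorter DNA than the protected muscle, despite yielding more. Request a generous piece, as you may need several extractions to get enough. This advice comes from dolphins, and experience differs between labs, so load both extracts on an agarose gel and try the less fragmented one first with your porpoise primers.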